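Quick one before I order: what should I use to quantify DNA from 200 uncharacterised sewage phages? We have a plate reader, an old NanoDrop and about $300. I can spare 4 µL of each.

Order a fluorescent dsDNA dye kit, such as Promega QuantiFluor dsDNA, plus black 96-well plates. That should fit $300, but check local prices and confirm that your reader measures fluorescence at roughly 485 nm excitation and 530 nm emission.

Dilute 2 µL of each sample into 38 µL of TE, then read duplicate 10 µL portions in 200 µL final volume. That leaves 2 µL for repeats. Include blanks and standards from about 0.2 to 200 ng per well on every plate, and buy enough for 600 wells.

- Low readings may mean ssDNA or RNA genomes. If a high-titre phage reads near zero, run the spare on a gel before discarding it.
- Glucosylated DNA like T4's appears to read about threefold low by Qubit, and possibly with other dyes. Where exact mass matters, NanoDrop 1 µL of the spare. In a clean, RNA-free prep, an unusually large gap suggests the dye is under-reading.
- SYBR Green I at 1× with a lambda DNA standard is a cheaper substitute, though its linear range is narrower.
- If your reader only measures absorbance, borrow a Qubit or use the dye in a qPCR machine. The NanoDrop alone is a last resort, since it is unreliable below about 20 ng/µL and also counts RNA.

The dye counts host DNA too, so treat any lysates you haven't yet extracted with DNase first.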